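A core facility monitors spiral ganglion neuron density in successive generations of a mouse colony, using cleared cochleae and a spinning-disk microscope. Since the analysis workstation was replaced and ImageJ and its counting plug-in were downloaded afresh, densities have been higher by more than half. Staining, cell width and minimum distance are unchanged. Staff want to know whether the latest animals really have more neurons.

If the plug-in is ITCN, look for a threshold field. Of its two versions, the official ImageJ download reportedly has none and runs at 0.0, inflating counts roughly 1.6-fold, so copying the old size settings is not enough. Install the UC Santa Barbara version, set 0.1, and recount old and new images alike. Multiplying 0.0 counts by 0.63 is only a rough guinea pig conversion for whole-cochlea means. For your mice and optics, count matching areas blind by hand and use the manual total divided by the automated total.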